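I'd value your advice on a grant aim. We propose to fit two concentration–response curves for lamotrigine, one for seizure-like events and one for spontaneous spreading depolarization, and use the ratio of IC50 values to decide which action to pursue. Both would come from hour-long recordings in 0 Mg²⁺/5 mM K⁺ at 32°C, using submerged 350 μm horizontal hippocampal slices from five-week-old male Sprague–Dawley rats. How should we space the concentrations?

No spacing will give you that ratio unless untreated slices produce spreading depolarization. Your rats will supply seizure-like events but next to none of the depolarizations, even when perfused from both sides, leaving the second IC50 undefined. C57BL/6 mice aged three to five weeks give a control incidence near 80% per hour-long recording with two-sided flow. The chamber matters too, because flow across the top alone leaves you near 20%. Rewrite the aim around young mice in a dual-flow chamber, confirm both endpoints in vehicle, and then use half-log steps.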